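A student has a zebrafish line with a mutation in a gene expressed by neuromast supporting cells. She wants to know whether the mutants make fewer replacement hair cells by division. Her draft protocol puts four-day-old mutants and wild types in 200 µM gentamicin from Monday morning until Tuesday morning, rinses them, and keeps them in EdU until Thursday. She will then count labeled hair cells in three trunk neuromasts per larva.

**Question 1. Which feature of her schedule most threatens the result?**

The EdU arrives too late. Regeneration probably begins as soon as hair cells start dying, and proliferation peaks roughly 12 to 21 hours after acute injury. Precursors that complete S phase on Monday night will produce unlabeled hair cells, however long she supplies EdU from Tuesday. Since undamaged fish gain labeled cells through normal growth, even vigorously regenerating larvae could look like controls.

**Question 2. How should she run the experiment?**

On Monday, she should give 500 µM EdU together with the 200 µM gentamicin for 24 hours. Control siblings of each genotype get EdU alone. At Tuesday's washout, she fixes some larvae from every group to count surviving hair cells. The remainder spend 48 hours in plain medium before fixation and staining for EdU, otoferlin and nuclei.

She then counts cells positive for both EdU and otoferlin through confocal stacks of the same three neuromasts, averaging per larva. Subtracting each group's mean hair cell count at washout from its counts after recovery gives an independent measure of regeneration.

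**Question 3. What must she check before claiming a proliferation defect?**

Treated wild types must first show more labeling than untreated ones, which may have around four labeled hair cells per neuromast. If hair cells return without extra label, she should suspect the pulse timing. Evidence that late labeling fails is only qualitative, and division may continue after washout. She can check by piloting pulses during exposure, after it and across both.

She should also compare one-day and two-day chases and stain for cleaved caspase-3, because a mutant deficit that widens with time may mean that new cells are dying. Finally, she should report starting hair cell numbers, since neuromasts tend to grow back to their original size.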